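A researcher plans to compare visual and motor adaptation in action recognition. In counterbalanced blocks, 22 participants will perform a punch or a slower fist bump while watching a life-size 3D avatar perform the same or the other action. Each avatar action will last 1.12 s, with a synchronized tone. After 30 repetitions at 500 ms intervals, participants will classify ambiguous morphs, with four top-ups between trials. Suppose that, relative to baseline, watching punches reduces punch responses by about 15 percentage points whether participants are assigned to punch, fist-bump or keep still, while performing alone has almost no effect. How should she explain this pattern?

I'll follow the aftereffect from the adapting action to the response. Watching repeated punches should reduce sensitivity to their features, so an ambiguous morph looks more like a fist bump. That matches the direction of the shift.

Could a motor effect get lost along the way? It might decay before testing, but four top-ups between trials should maintain it as they do the visual one. Participants might also drift into copying the avatar, blurring the matching and mismatching conditions. Yet keeping still gives the full shift and performing alone gives almost none, so imitation has little to explain.

At the final step, some of the shift could reflect adaptation to speed, since punches are faster, or a changed decision criterion. Equal durations and a common tone remove simple timing cues, though not velocity differences. A general tendency to avoid the repeated action's label should also appear after performing it, which it doesn't. Speed remains a possible contributor, but would still be visual.

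I would explain this as a visually driven, repulsive aftereffect of about 15 points, with little contribution from concurrent movement in this task. She shouldn't conclude that motor systems never influence recognition, or that the adapted representation is necessarily high-level.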